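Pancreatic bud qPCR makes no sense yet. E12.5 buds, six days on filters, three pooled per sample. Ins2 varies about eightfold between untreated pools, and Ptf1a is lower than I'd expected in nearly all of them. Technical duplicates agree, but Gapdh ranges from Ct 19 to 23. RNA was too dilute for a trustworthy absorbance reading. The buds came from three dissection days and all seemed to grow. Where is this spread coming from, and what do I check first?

My best bet is uneven RNA recovery on top of real differences in differentiation. Four Gapdh cycles means roughly sixteenfold variation in amplifiable input, and agreeing duplicates only vouch for the qPCR step. Normalisation should correct much of that, but becomes unreliable with degraded RNA or targets near the detection limit.

First, plot Gapdh-normalised Ins2 and Ptf1a against Gapdh Ct, marking each dissection day. If the odd values follow late Gapdh, suspect the preps. Run Tbp and Rplp0 on the existing cDNA to check Gapdh, and a fivefold dilution, which should add about 2.3 cycles. A smaller shift suggests inhibition. Include no-RT controls if RNA remains.

If values group by day, suspect staging or dissection. Half a day matters as insulin expression climbs, and varying mesenchyme alters both differentiation and the epithelial share of your RNA. Add Epcam or Cdh1 to assess that share, and Cpa1 and amylase to check Ptf1a. If all three acinar markers are low, exocrine development is probably poor. If only Ptf1a is, test its primers on late embryonic pancreas, as it may simply be a modest transcript.

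Next time, use only dorsal buds, stage by limb shape, trim consistently and split each litter across conditions. Lyse directly, use a micro column kit with DNase, and quantify fluorometrically. If the spread persists, measure insulin-positive area relative to E-cadherin in sections.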